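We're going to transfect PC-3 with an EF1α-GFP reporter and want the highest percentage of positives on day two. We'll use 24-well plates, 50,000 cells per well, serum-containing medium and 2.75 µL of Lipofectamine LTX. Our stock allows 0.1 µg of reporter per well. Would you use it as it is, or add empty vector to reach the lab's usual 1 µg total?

Your second option raises an input tenfold just to match custom. That is safe only if the surplus does nothing, and surpluses often feed an unwanted process. People etching pores in ultrathin silicon with gold particles meet this: a conventional bath cuts slits, probably because spare oxidant keeps the particles moving sideways, while a tenth of the peroxide gives round holes.

Your surplus would be the empty vector. PC-3 already takes in plasmid readily, and excess DNA probably alerts sensors such as cGAS and IFI16, which don't care whether it encodes GFP. You could lose positives and then blame your scarce reporter.

I'd use it as it is. In these cells, 0.1 µg of plasmid can give markedly more expressing cells than 1 µg, along with less interferon induction, although your serum also dampens that response and may shrink the gain or shift the best dose. Whether carrier cancels that advantage is untested, but it restores the DNA load you'd otherwise avoid. Keep all 2.75 µL of lipid, since 27.5 µL per µg works well, however odd it looks. If you can spare the reporter, bracket the dose with 0.05 and 0.25 µg, again with the same lipid and nothing added.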